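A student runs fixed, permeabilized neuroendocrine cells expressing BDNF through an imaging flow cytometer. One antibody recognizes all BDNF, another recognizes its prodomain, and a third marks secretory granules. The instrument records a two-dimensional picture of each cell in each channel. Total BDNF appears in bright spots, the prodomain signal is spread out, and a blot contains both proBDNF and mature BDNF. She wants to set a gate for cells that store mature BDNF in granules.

Run cells that contain proBDNF but no detectable mature BDNF before naming any gate.

**Question 1. How should she choose those cells, and why do they matter?**

She should screen parental or other closely matched cells on a reducing blot for a clear precursor band and no mature band. Adding a protease inhibitor does not guarantee this, because processing may persist. The control matters because a granule can lack prodomain signal through either cleavage or concealment of the epitope by folding or a partner. Her original blot denatured the protein and mixed all compartments, so it cannot tell which happened in granules. Collecting more events will not resolve the ambiguity, which could affect every spot.

**Question 2. What should she measure?**

She should fix, stain and acquire both lines identically, using at least three independent cultures of each. Within a cytoplasmic region that excludes the nucleus, she calculates each BDNF channel's coefficient of variation, which is 100 × standard deviation / mean pixel intensity. Spottier staining gives higher values. She also calculates each channel's Pearson correlation with the granule marker. Because her pictures are flat, a three-dimensional correlation requires confocal stacks. For each measure, she subtracts the prodomain value from the total value, averages by culture and compares that gap between lines.

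**Question 3. What may she call the gated cells?**

If the gap remains in the control, or she cannot find a control, she may only call them cells with granular BDNF lacking an accessible prodomain epitope. They could hold mature protein, masked precursor or a mixture. If the gap occurs only with cleavage, "mature" gains support, and she should confirm it by blotting isolated granules. Masking has been inferred elsewhere and is not established for her cells. Trace cleavage and antibody artifacts remain possible, so she should test knockout cells and reactivity with both endogenous and introduced BDNF.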